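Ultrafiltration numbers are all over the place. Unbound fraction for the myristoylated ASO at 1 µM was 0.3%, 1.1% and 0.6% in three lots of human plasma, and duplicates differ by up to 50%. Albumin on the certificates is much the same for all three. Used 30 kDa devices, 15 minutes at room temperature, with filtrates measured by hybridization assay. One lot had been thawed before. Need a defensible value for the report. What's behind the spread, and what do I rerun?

The likeliest cause is variable loss of oligo to the membrane and plastic. Your filtrates contain only 3 to 11 nM of a sticky compound, and with duplicates differing by 50%, you cannot yet claim the lots differ. Next is slight protein leakage, since 0.5% passage would explain most of your signal. Real differences in free fatty acids or lipoproteins come third, especially in the thawed lot.

First, spin 5 nM ASO in blank plasma ultrafiltrate and compare it with an unspun aliquot. Low recovery means adsorption or membrane retention. Pretreat devices with about 0.1% Tween 80 and rinse well, blocking with an unrelated phosphorothioate if needed. Aim for consistent recovery above 70%, and try 50 kDa if it stays low. Measure filtrate albumin by ELISA to exclude leaking devices.

Then rerun all three lots with at least four replicates, using a previously unthawed aliquot if possible. Equilibrate for 30 minutes at 37°C and pH 7.4, spin warm at about 1,500 g, and filter no more than 20% of the volume. Collect into low-binding tubes and prepare standards in ultrafiltrate. If recovery remains poor, use ultracentrifugation, allowing for floating lipoproteins. If replicates tighten but the lots still differ, consider also measuring histidine-rich glycoprotein, since scarce but tight phosphorothioate binders may vary even when albumin matches.

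For now, report "approximately 99% or more bound (apparent unbound fraction 0.3 to 1.1%, three lots, room temperature, uncorrected for recovery)," and mark it provisional.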